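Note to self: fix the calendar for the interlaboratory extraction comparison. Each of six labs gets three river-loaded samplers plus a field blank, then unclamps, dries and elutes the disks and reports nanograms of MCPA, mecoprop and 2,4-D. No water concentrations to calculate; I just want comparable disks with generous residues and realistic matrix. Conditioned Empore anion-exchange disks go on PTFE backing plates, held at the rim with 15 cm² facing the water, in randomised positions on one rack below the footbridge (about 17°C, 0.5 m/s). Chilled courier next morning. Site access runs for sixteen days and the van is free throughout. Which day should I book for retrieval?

Each laboratory will report the nanograms eluted from whatever disk material reaches its extraction apparatus. Differences are meant to reflect extraction practice. That requires the disks to collect measurable residues, carry similar loads, and survive unclamping and drying in equivalent condition. Using all sixteen days would further assume that extra exposure adds residue without spoiling the disks.

Randomised positions on one rack deal with systematic differences in exposure, field blanks cover handling contamination, and prompt chilled shipping limits degradation. Departure from linear uptake is harmless in itself, because no water concentration is being calculated.

The unsupported step is that the disks remain sound. As described, they have no protective membrane, so a soft sheet of resin particles and PTFE fibrils faces water moving at 0.5 m/s. The backing plate supports it but does not shield its face from sediment, and 17°C favours biofilm growth. Over two weeks there is a real risk of uneven fouling, abrasion and weakening at the clamped rim. A disk could look acceptable in its holder, then tear or shed sorbent when released, and that loss would be recorded as poor laboratory recovery.

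The same bare face makes a long exposure less necessary. With fast flow and no membrane resistance, 15 cm² could plausibly clear something of the order of a litre daily. At an illustrative 10 ng/L, four days would supply a few tens of nanograms, ordinarily ample for mass spectrometry, although the actual load depends on the river. Dissolved organic matter accumulates from the start, so realistic matrix also arrives early. Later gains may diminish as that material and inorganic anions compete for exchange sites and fouling slows transport.

These facts do not identify an exact optimum, but the costs are unequal. A moderate residue on intact disks still supports the comparison, whereas a larger residue on unevenly damaged disks undermines it. The length of site access and the availability of the van give no reason to accept that risk. Book retrieval for day four, with the courier on day five.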